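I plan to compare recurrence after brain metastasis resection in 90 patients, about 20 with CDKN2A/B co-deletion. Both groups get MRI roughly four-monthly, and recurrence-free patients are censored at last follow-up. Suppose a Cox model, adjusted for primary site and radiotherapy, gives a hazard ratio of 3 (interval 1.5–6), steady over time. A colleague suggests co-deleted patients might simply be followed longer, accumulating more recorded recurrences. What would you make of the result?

On its face, co-deleted patients recur at about three times the rate of the others, after allowing for primary site and radiotherapy. Could longer follow-up produce that, as I suggested? It certainly could if you were comparing the proportions who ever recurred, because more months of observation yield more events. But the Cox model compares each patient who recurs with those still under observation and recurrence-free at that same time after surgery. Someone censored at eight months simply leaves the comparison then, and late events in a period when only one group remains contribute essentially nothing to the ratio.

For follow-up to mislead us, recurrences would have to be detected sooner in one group, or censoring would have to depend on impending recurrence. Both groups are scanned on the same schedule, and longer observation alone implies neither problem. The ratio is also steady over time, so it isn't driven by a late tail.

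So I withdraw the suggestion. Co-deletion is associated with roughly triple the recurrence hazard, with anything from 1.5-fold to sixfold plausible.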